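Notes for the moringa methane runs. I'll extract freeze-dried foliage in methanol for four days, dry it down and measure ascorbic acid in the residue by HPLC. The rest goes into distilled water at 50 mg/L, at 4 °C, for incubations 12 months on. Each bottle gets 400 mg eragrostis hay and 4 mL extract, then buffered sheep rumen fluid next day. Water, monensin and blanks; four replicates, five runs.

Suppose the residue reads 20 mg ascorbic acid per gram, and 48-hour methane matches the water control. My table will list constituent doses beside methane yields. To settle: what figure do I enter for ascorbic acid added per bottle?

On paper, 4 mL at 50 mg/L delivers 0.2 mg of residue, which at 20 mg/g contains 4 µg of ascorbic acid. But that assay describes the residue before storage. Would the compound survive a year in water?

The solution starts at 1 mg/L ascorbic acid, or about 6 µM. Air-saturated water holds roughly 250 to 400 µM oxygen, a large excess, and trace iron and copper from the leaves will catalyse oxidation. Methanol extraction should leave little enzyme activity, but this reaction needs none. Such dilute, unprotected ascorbate is lost over roughly hours to weeks, even when refrigerated, and the dehydroascorbic acid formed then hydrolyses irreversibly. Even a generous half-life of one month would leave only about 1 ng per bottle.

Methane matching the water control would therefore show only that the aged solution had no detectable effect at this dose. It would not test ascorbic acid or fresh extract, and all five runs would share that limitation. To deliver a known dose, I should store the residue dry, dark and frozen, dissolve and assay it on the day, and add it with the rumen fluid.

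For the plan as written, I'll enter effectively 0 µg per bottle, marked as an estimate unless I re-assay the solution, with a footnote giving 4 µg as the nominal amount before storage.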